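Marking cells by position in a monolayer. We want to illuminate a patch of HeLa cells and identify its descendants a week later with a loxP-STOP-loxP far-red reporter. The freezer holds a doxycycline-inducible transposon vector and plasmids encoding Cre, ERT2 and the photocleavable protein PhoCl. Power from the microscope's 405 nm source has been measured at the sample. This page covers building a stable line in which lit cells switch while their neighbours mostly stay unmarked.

1. **Assemble Cre-PhoCl-ERT2-linker-ERT2.** This choice matters most. Use full-length Cre with its N-terminus free, and a glycine-serine linker of about seven residues. One cleavage then removes both cytoplasmic anchors. A single ERT2 leaks heavily, while placing PhoCl and ERT2 on each side of Cre can give photoconversion without recombination. Needing two cleavages may explain this, since a separation probability p frees only p² of the enzyme. Trimming Cre's N-terminus may also contribute, so avoid both.

2. **Induce and sort low and high expressers by green fluorescence.** Introduce the reporter afterwards, so that this induction cannot switch it permanently.

3. **Titrate a 24-hour doxycycline pulse, starting at 2-10 nM, and wash it out.** Extra protein raises recombination in darkness as well as in light, so keep expression low and brief.

4. **Illuminate promptly.** The protein is gone in about a day. Begin with three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart. Image green-to-red conversion immediately to adjust exposure, because the red fades within minutes.

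5. **Score switching after five to six days.** Include untreated, light-only, doxycycline-only and doubly treated wells. A next-day reading can understate leak.

6. **Calculate (doubly treated − untreated)/(doxycycline-only − untreated).** Keep the condition with the highest ratio that still marks enough cells. Expect some background, with a ratio of only about two in high expressers.

7. **Troubleshoot from the reporter.** Neither red fluorescence nor tamoxifen-driven nuclear entry proves recombination. If nothing switches, test the reporter with constitutive Cre. On a Cre blot of cell fractions, intact nuclear fusion near 137 kDa indicates leak, and a smaller nuclear band after light indicates release.

Evidence for this layout is limited and comes mainly from HEK293T cells, so repeat the four-well check for every new line or reporter.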